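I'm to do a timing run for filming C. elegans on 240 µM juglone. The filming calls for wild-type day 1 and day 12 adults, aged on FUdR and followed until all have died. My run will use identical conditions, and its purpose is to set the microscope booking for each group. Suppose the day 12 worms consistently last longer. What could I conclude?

Two widely spaced ages make me pause, because endpoints can conceal a rise and fall between them. Juglone resistance can peak around day 3, so old worms can beat day 1 worms while being well past their best. Labs don't agree on that pattern, and I'd have to check intermediate ages and other stressors before claiming anything about aging.

But a hidden peak only misleads me if I infer the path between my points. A booking depends on how long these two groups last, and I'll have measured exactly that. However well day 3 worms might do, they won't be on the microscope.

I could conclude that the day 12 group needs the longer slot. I'll run the two ages as planned and book from their survival times.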